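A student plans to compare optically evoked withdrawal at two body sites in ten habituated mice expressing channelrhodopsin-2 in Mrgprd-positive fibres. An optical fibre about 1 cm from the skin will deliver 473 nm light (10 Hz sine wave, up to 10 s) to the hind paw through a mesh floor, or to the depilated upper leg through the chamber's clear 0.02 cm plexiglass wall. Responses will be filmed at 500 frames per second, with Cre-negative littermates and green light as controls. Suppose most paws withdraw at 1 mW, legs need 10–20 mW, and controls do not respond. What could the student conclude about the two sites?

The two sites have different light paths, so it is worth estimating what the wall costs. Clear acrylic absorbs almost nothing at 473 nm over 0.2 mm. Reflection removes about 4% at each surface, leaving roughly 92% transmission, and such a thin sheet barely alters the beam's spread. To explain a 10- to 20-fold threshold difference, it would have to block 90–95% of the light. Even ordinary scuffing or a moderately oblique beam won't approach that, and the mesh may shade the paw a little too. A power meter behind the wall would confirm the loss quickly.

Distance could also differ between sites, because irradiance from a bare fibre falls roughly with its square. However, a tenfold change would require about three times the distance, well beyond plausible placement error around 1 cm, and the total power reaching the skin would change much less. Heating or seeing the brighter light is also a poor explanation for leg responses, given that the Cre-negative and green-light controls do not respond.

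The student can conclude that optical activation of Mrgprd-positive fibres evokes withdrawal much more readily at the plantar paw than at the upper leg, by roughly an order of magnitude in light power. If 1 mW was the lowest setting, the gap could be larger. This is a real difference between sites in this assay, although the experiment doesn't establish whether it arises from light penetration in the skin, innervation, channel expression or spinal processing.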